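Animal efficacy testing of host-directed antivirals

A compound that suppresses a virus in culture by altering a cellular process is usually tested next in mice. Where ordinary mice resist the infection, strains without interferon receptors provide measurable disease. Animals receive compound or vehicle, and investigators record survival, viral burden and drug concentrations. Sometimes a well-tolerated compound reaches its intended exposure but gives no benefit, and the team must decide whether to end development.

Ending development on this result alone risks discarding a useful drug. The defect that makes the mice susceptible may also remove a pathway the compound requires. An apparently separate mechanism, such as endoplasmic reticulum stress, does not rule this out.

The essential check is a comparison in primary cells. Prepare bone marrow macrophages from the model strain and from wild-type animals, and treat infected cultures in parallel with vehicle or nontoxic concentrations of compound. Record viral RNA and titer, ensuring that wild-type cultures replicate enough virus to show inhibition. Express each genotype's response as log10(vehicle titer / treated titer), and use an interaction test to compare them.

Suspend the decision when the compound works solely in wild-type cells. Give the animal failure more credit when it works in both, and suspect cell-type specificity when it works in neither.

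This precaution rests on sparse evidence, so establish the cause of a difference with receptor-blocking antibodies or knockouts of matching background. It justifies further experiments only, and never overrides demonstrated toxicity.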